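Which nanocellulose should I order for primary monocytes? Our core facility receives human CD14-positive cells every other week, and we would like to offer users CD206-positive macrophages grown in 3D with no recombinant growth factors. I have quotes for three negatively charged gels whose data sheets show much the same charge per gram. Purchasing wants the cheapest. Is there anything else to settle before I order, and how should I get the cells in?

Ask each vendor which group carries the charge, and buy the phosphorylated gel. If none is phosphorylated, get another quote. Equal charge does not give equal induction, even at matched stiffness. Phosphate can make about four fifths of the cells CD206-positive, whereas carboxylate, the usual commercial choice, costs you about half of that yield. Sulfate is little better than plain cellulose.

Look for 0.5% wood nanofibrils with about 0.84 mmol/g of phosphate, and autoclave them at 121°C for 15 minutes. Keep additions small so that the gel is barely diluted. Using a positive-displacement pipette, blend 50 µL of 10× PBS into 950 µL of gel, followed by 50 µL of concentrated cells. Put 40–50 µL in each well of a 96-well plate and top up to 200 µL with supplemented serum-free MammoCult. Feed 100 µL on day three and stain on day six.

Support for this comes from few donors and a single phosphorylated material. Before offering the service, test your lot against donor-matched unstimulated and M-CSF/IL-4 cultures.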